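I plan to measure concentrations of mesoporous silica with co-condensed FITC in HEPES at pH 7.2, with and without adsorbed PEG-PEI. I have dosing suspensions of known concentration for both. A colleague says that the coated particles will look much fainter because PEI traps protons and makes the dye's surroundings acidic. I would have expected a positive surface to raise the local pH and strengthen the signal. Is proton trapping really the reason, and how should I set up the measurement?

Proton trapping is a possible explanation, but it has not been demonstrated. Amines might quench the dye, or dye might be lost during coating. Your colleague is right about the drop itself: expect about a fifth to a twentieth of the bare signal despite the positive surface. A bare-particle calibration would underestimate your coated samples accordingly.

Standards made from each formulation account for its brightness whichever explanation holds. Start by measuring the peak emission of both at 1 mg/ml in 25 mM HEPES, pH 7.2, with 488 nm excitation. Don't substitute someone else's factor, as dimming can vary severalfold at the same polymer loading.

Next, make a dilution series from each dosing suspension in the medium your samples are in. Mix nine volumes of every sample, standard and blank with one volume of 10 M NaOH, and leave them rocking overnight so that the silica dissolves. Read the whole set in one session, exciting at 490 nm and detecting at 520 nm. To get each concentration, subtract the blank and divide by the slope belonging to that formulation.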